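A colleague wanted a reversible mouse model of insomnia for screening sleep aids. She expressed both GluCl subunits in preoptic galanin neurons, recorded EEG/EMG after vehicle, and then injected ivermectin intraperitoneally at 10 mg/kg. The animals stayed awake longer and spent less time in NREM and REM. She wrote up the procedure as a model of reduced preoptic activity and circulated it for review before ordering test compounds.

Sleep recordings after 10 mg/kg ivermectin can show this same insomnia in mice with no functional channel. Her screen might therefore select compounds that merely counter ivermectin. She should rebuild the model at 5 mg/kg, showing that β-only controls sleep normally and that two-subunit neurons are silenced. Both need checking because dosing evidence is scant, and halving again to 2.5 mg/kg may abolish any phenotype. Screening should begin only if the sleep loss relative to vehicle is greater in two-subunit mice than in controls, as tested by the group × treatment interaction.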